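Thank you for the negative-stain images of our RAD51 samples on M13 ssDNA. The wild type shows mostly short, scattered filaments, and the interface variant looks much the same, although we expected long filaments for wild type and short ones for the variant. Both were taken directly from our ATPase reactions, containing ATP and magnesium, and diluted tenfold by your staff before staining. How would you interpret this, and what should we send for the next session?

The likeliest explanation is that the wild-type filaments fell apart before staining, so these images cannot tell us whether the variant is defective. With ATP and magnesium, RAD51 accumulates in its less stable ADP-bound form, and our tenfold dilution would have encouraged further disassembly. Secondary structure in M13 may also have interrupted filament growth.

For the next session, please send both proteins, DNA and buffers so that we can assemble these just before staining:

- The main comparison should use 1 mM ATP with 5 mM calcium chloride replacing magnesium, which suppresses hydrolysis and stabilizes filaments.
- A backup pair should use 1 mM AMP-PNP with 5 mM magnesium.
- Wild type in your original buffer, applied both undiluted and diluted, will show how much dilution contributed.

A good starting point is 1 to 2 µM RAD51 at three nucleotides per protomer, incubated for 15 minutes at 37 °C in HEPES at pH 7.5 with 25 to 50 mM KCl. The DNA excess common in ATPase reactions spreads protein into short patches. Please omit BSA and phosphate, minimize glycerol, and include spare buffer containing the matching nucleotide and metal for any dilution.

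If wild type becomes long while the variant stays short, that supports an interface defect. If both are long, stabilization may be masking it, so we would lower the protein concentration. If both stay short, we would try linear dsDNA to remove secondary structure.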